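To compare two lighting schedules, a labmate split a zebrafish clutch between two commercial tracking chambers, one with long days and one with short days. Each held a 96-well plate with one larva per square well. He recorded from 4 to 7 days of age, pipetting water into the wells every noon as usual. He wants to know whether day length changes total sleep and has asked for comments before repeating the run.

Seal both plates with optical qPCR film and leave them closed throughout. Fill wells to rim level, dry the rims, and press the film around each well. Exclude wells with bubbles, which can disrupt tracking, and load extras to compensate. Oxygen seems a concern, but these larvae show no evident harm. Noon refills disturb them and abruptly reverse a day's salt buildup, which may explain the reportedly weaker behavior in open plates. That evidence is informal, so check for strong final-day activity, and compare sealed with refilled siblings if it fades.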